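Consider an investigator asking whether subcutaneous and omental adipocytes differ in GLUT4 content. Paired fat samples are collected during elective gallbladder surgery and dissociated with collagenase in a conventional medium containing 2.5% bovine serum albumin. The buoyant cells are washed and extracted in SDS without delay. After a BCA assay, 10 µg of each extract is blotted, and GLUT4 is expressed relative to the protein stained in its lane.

Cells destined for immediate extraction should be both dissociated and washed without albumin. Once added, it is difficult to remove, and further washing offers no guarantee. The residue takes up part of the nominal 10 µg, so GLUT4 per unit protein is understated. It may also generate a spurious antibody band some 5–10 kDa above the real one. Either effect could masquerade as a difference between depots.

Omission appears to preserve cell yield, although this is not firmly established. Investigators can verify it by isolating matched portions of tissue in supplemented and unsupplemented medium.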